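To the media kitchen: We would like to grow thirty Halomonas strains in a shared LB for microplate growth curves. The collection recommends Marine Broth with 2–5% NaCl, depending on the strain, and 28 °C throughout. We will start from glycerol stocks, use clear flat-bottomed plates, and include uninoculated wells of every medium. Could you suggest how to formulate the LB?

Background cloudiness needn't concern you, as each medium has its own blank. What affects the recipe is that your specifications come from a different base. The right level of one component can depend on its companions, so it may not survive a change of formula.

If we copied your 2–5% into LB, some strains would probably stay clear. You might then drop them as needing marine nutrients when they could use LB perfectly well.

In Halomonas, the salt requirement varies with the medium and is often higher in LB, though nobody knows why. Extra NaCl alone recovers most of these low-salt failures. We therefore suggest 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, which should suit around four fifths of strains, plus a fallback bottle with 20 g total NaCl.

Preculture in the test medium beside a Marine Broth viability control, and wait 14 days before calling a stock negative. Ask us for LB at the listed NaCl for any strain that fails in both bottles, and keep it in Marine Broth if that fails too.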